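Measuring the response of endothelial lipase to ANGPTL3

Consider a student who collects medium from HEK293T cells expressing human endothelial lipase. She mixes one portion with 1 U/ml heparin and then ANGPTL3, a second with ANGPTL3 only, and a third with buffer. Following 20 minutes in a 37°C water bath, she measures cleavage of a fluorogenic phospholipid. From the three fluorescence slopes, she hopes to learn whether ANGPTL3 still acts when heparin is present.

The question requires one more portion, incubated for the same 20 minutes with heparin alone. Inhibition is then 1 − (slope with heparin and ANGPTL3 / slope with heparin alone), using blank-subtracted slopes.

The buffer sample is an unsuitable denominator because heparin has two effects: it prevents inhibition by ANGPTL3, and it can cut the soluble enzyme's half-life by roughly 40%. Against buffer, a fully protected sample would appear about one-third inhibited. Since this estimate rests on little evidence, the student should also compare heparin alone with buffer to measure the extra loss herself.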